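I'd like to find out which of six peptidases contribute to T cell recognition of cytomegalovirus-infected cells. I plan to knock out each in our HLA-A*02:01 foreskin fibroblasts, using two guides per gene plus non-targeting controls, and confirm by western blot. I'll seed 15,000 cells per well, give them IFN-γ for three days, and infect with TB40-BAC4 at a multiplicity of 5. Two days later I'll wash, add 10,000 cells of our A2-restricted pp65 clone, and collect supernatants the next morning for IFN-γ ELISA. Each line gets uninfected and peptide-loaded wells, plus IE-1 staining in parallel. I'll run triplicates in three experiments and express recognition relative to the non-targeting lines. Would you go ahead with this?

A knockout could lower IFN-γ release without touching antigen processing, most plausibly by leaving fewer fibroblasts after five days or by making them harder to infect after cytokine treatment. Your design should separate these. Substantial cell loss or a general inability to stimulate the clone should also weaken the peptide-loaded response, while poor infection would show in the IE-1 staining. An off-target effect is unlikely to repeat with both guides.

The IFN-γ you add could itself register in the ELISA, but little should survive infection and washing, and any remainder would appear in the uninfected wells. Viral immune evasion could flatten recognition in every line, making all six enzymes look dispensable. When would you find that out? As planned, it would be after making and validating twelve knockout lines, although one plate of unedited cells could tell you now. TB40-BAC4 has lost several immunoevasins, but US11 remains and gets a two-day head start on your clone.

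Limited experimental evidence suggests what principles would not predict: with this strain and delay, A2-restricted pp65 recognition can disappear entirely, and IFN-γ may not rescue it. Infection and peptide responses can still look normal. This does not happen in every laboratory, and timing, dose and clone sensitivity may all matter, so measure it with your own stock.

I would not start the screen yet. Infect pretreated parental fibroblasts and add the clone immediately, one day later or two days later, keeping your existing controls and including AD169 as a positive comparison. Adopt a TB40-BAC4 schedule only if release is well above the uninfected wells. Otherwise use AD169, provided its signal is clear, and limit your conclusions to that strain.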